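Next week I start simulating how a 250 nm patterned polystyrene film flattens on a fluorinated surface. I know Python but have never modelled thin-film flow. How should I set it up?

Start with the one-dimensional lubrication equation, including slip, which can dominate on fluorinated surfaces:

∂h/∂t = −(γ/η) ∂/∂x[(h³/3 + bh²) ∂³h/∂x³]

Here h is local thickness, γ is surface tension (about 30 mN/m), η is viscosity and b is slip length. Gravity and van der Waals forces are negligible at 250 nm.

- Solve the shallow-pattern case first. Fourier transform the profile with NumPy and let each wavenumber q decay at the rate γh₀³q⁴(1 + 3b/h₀)/(3η), where h₀ is the mean thickness.
- For deeper patterns, use conservative finite differences with 256 to 512 points and periodic boundaries. The equation is stiff, so use SciPy's solve_ivp with BDF.
- Scale height by h₀ and x by the period, and smooth sharp corners over a few cells.
- Check volume conservation, grid convergence and agreement with the shallow solution.

For slow levelling on smooth amorphous fluoropolymer, start with b = 30 nm at 10 kg/mol, or 300 to 350 nm above roughly 100 kg/mol, where it plateaus. The latter flattens your film about five times faster. Coatings differ, so also run b = 0, 100 and 1000 nm to bracket the behaviour. Take η for your molecular weight and temperature, ideally from a control on plain silicon, since one shallow decay rate cannot separate viscosity from slip.

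This model needs gentle slopes and periods well above the thickness. If 4bh₀q² approaches one, use a strong-slip model, and for steep, narrow features, solve the full Stokes equations.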